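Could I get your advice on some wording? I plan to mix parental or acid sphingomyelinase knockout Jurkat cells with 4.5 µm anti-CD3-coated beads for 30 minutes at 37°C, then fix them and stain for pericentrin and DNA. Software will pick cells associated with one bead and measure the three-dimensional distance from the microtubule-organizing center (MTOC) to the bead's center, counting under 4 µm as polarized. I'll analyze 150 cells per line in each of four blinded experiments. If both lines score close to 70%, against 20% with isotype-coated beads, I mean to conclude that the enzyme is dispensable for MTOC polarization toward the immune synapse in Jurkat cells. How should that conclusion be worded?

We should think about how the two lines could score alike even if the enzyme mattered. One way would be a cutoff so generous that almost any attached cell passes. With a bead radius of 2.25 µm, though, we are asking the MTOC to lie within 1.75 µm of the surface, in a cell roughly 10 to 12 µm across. We have been assuming, in calling that a tight limit, that the bead rests against the outside of the cell. Our software requires only that it be associated with the cell, and pericentrin and DNA cannot show which side of the membrane it is on. A bead taken inside could end up beside the MTOC with no surface synapse at all. If isotype beads were taken up less, we could even see a convincing gap over the control in both lines.

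First principles give us little reason to expect much uptake by T cells. It is limited experimental evidence on this particular line that supplies the warning, since Jurkat cells can internalize anti-CD3 beads efficiently. How far that inflates the score is uncertain, and we would need z-stacks with a cortical actin stain to see how many beads are enclosed.

We should write, "Both lines showed similar MTOC-to-bead proximity after 30 minutes. Jurkat cells can engulf these beads, so this result may include internalized beads and does not establish synaptic polarization." Before calling the enzyme dispensable, we should repeat the comparison on a planar stimulatory surface.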